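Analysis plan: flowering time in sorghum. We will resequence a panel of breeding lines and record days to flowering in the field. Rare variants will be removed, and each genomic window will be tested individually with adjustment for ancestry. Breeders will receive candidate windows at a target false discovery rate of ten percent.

Testing windows individually yields marginal p-values, which absorb linked signal. With such scores, hidden Markov knockoff controls can exceed the error target despite 50 states and removal of rare variants. Our knockoff filter will therefore use sequential regression: each dosage is predicted from neighbors outside its tight cluster and their earlier knockoffs, and permuted residuals are added. Because calibration in this panel is unknown, we will validate generator and score jointly on hundreds of simulated traits. We will claim ten percent only if the noncausal fraction of selections, zero when empty, averages no higher.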